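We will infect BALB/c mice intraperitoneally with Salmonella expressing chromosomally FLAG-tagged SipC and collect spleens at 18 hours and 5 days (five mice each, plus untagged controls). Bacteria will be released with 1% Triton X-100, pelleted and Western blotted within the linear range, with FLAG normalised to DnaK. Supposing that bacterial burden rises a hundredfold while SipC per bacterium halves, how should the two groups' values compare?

The FLAG band responds to the amount of tagged SipC in the pellet, and the DnaK band responds approximately to the amount of bacterial material. Triton X-100 disrupts host membranes while leaving Salmonella largely intact, so the ratio estimates bacteria-associated SipC per bacterium. A hundredfold rise in burden multiplies both signals and cancels, provided both bands are measured within the linear range, as specified.

The denominator could change independently, since DnaK is a stress-responsive chaperone. A doubling per bacterium by day 5 would mimic a halving of SipC, while a halving of DnaK would conceal it. However, DnaK is abundant and continuously expressed, and both samples come from the same organ after the same route of infection, with bacteria already adapted to the host by 18 hours. Modest drift is plausible, but there is no particular reason to expect a sustained twofold shift.

Spleen material could also contribute signal, through mouse immunoglobulin recognised by the secondary antibody or host proteins recognised by anti-FLAG. This would matter most at 18 hours, when bacteria are scarce. The untagged controls show what appears when no tagged SipC is present, namely DnaK with no specific FLAG band at the size of SipC. Background would have to rival the early SipC band to create a twofold difference, and that would be obvious in those lanes. If SipC per bacterium did not change at all, the tagged groups would give equal ratios despite their different burdens.

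The day 5 FLAG/DnaK value should therefore be about half the 18-hour value, or roughly 0.5 if the early group is set to 1. For equal fractions of spleen, the loading-corrected signals would rise about fiftyfold for FLAG and a hundredfold for DnaK, so total bacteria-associated SipC increases even as the amount per bacterium falls.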